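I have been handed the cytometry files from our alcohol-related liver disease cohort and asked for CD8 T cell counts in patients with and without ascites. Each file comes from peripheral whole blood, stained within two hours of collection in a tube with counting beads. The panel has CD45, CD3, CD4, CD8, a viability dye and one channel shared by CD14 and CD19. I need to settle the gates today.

Can I safely exclude that shared channel? In ascitic fluid or liver, I would want CD14 separate, because CD8 T cells there can pick it up from myeloid cells and vanish into the dump. How often is disputed between labs, so I would measure it in any such samples. But every tube here holds fresh blood, where very few CD8 cells carry it. I will gate live, single CD45-positive lymphocytes, drop the dump-positive events, select CD3 and CD8, and calculate counts from the beads as usual.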